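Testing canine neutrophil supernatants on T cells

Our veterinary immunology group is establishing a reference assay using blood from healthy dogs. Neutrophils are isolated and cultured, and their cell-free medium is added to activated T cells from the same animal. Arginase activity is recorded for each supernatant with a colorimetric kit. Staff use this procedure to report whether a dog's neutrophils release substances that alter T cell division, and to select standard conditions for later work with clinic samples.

Never classify a supernatant from the kit alone, which measures enzyme capacity under optimized conditions. With human neutrophils, a small stimulant appears within minutes, while arginase takes about 48 to 72 hours of conditioning to prevail. Medium collected within a day can thus be rich in arginase and still promote division. The human evidence is limited and dogs may differ, so establish the pattern as follows.

1. Harvest at 30 minutes and at 24, 48 and 72 hours. This matters most, because early and late collections can have opposite effects.
2. Cover 0.25 to 5 million neutrophils/ml in medium with 150 µM arginine and dialyzed serum. Sparse cultures may fail to suppress even after three days.
3. Run each culture with and without 1 mM nor-NOHA from the beginning, since late inhibition cannot replace lost arginine. Include inhibitor-only and arginine-free controls to reveal drug effects and the response to starvation.
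4. Assay arginine at collection and after T cell culture to see whether depletion occurred. Apply no rigid cutoff, and allow for consumption by proliferating cells.
5. Activate T cells for 48 hours, then add labeled thymidine for 16 hours. Divide counts by the same dog's activated medium control to account for individual responsiveness. Confirm increases by dye dilution, which tracks actual divisions.
6. Take the inhibited culture as the available stimulation and the difference between paired cultures as the arginase effect. An uninhibited ratio near one can conceal both.
7. Verify suppression with 500 to 1,000 µM arginine or a second inhibitor. Expect recovery above control if the stimulant is present.
8. Handle cells gently and repeat with complete serum. The unidentified factor may be released during isolation or may replace a nutrient removed by dialysis.

Report conditioning time and density with every result. Validate separately for coculture, deliberately activated neutrophils or tumor samples.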